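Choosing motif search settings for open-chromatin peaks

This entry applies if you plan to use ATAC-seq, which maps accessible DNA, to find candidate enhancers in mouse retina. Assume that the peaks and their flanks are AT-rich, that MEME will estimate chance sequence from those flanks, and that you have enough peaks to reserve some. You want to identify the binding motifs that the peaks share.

The usual single search against flanking DNA can leave gaps. In AT-rich mouse olfactory receptor promoters, it makes MEME miss the real homeodomain motif, whereas a genome-wide promoter background exposes homeodomain-like motifs. Whether enhancers suffer likewise is an open question, but if so, your list would lack real sites.

Search under both backgrounds. Mask the leading motif, search again, and scan for missing known motifs with their matrices. Repeat any search yielding an extra motif on a few dinucleotide-preserving shuffles. Accept that motif only if it beats them and is enriched in reserved peaks over their own shuffles.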